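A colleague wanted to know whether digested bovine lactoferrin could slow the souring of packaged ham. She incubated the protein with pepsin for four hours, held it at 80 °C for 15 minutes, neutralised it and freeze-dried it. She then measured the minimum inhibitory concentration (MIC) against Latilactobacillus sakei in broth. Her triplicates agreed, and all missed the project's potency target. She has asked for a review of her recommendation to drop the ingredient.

Most people would first repeat the assay with the same powder. That would miss the main weakness here, which is the 80 °C step. Stopping pepsin with heat can leave a lactoferrin digest around twentyfold less potent, and replicates share that loss. The familiar defence is that lactoferricin withstands heat, but a crude digest may contain little of it and owe its activity to other fragments.

She should make a fresh digest and divide it. One half gets her usual heating. Into the other she should gradually stir 1 M NaOH until the pH holds at 8.0, which inactivates pepsin. After matching pH and salt, she should freeze-dry both unfractionated and assay them beside intact lactoferrin and a salt-matched enzyme blank.

If the heated MIC is at least four times the unheated MIC across independent digests, heating is probably costing activity. A single twofold step is noise. Evidence for the size of the loss is narrow, so she cannot simply rescale her old values. The rejection should wait for the unheated result.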